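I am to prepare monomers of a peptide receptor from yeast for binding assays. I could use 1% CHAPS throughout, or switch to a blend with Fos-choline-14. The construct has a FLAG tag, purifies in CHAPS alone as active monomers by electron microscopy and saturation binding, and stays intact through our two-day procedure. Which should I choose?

Proteolysis would be the obvious concern with yeast, but this construct survives the whole procedure. More interesting is the reliance on plenty of a gentle solubiliser, which can preserve activity while leaving proteins clustered, probably with undissolved lipid.

Melatonin receptor MT1 behaves that way. It needs Fos-choline-14 at least equal by weight to a small, protective 0.1% of CHAPS, and CHAPS-rich blends return it to oligomers. But that trouble depends on CHAPS being unable to separate the receptor molecules. Mine come out both single and active in it.

The blend is meant for cases where no one detergent delivers both properties. Here Fos-choline-14 would have nothing to fix, and might cost me activity. I'll extract and run the columns in 1% CHAPS, pool the monomer peak, and go on to the assays.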